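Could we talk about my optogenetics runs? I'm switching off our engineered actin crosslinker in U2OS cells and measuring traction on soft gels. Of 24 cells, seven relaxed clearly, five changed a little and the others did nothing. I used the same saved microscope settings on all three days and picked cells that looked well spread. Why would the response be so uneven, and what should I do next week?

I suspect the cells differ in how much load your crosslinker carries. Expression varies, endogenous crosslinkers can compensate, and choosing well-spread cells may favor those that depend on it least. Next comes uneven switching, since saved settings don't guarantee the same delivered light, and searching can trigger the switch before your baseline. If light separates two halves, they may also rejoin between pulses and keep some cells pulling. Finally, weak baseline traction or gel differences can hide relaxation.

Start with your 24 cells. Plot percentage change in strain energy against construct brightness, baseline traction and day. A brightness trend suggests expression, clustering by day suggests light or gels, and failures only among weak pullers suggest noise or premature switching.

Next week, use one gel batch, measure power at the objective daily, and select cells within a fixed expression range, checking both halves if there are two. Find them under red light, allow ten minutes of darkness, then record ten minutes each of baseline, stimulation and recovery. For a LOV switch, pulse about every five seconds and use far-red beads. Include a light-insensitive control.

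Above all, image the construct's response in each cell. If it doesn't switch, increase the light dose. If you use AsLOV2-Zdk2 and release is incomplete, pulse more often, then try the slow-rebinding V416L variant, which keeps links open longer. If it switches fully without relaxation, knock down the endogenous counterpart. Finish each dish with 10 to 20 µM Y-27632 to confirm that you could have detected a drop.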